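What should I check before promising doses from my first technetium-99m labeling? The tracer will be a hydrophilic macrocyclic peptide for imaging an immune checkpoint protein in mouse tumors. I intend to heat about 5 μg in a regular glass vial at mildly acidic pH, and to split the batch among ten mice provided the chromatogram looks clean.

Empty a practice vial and count both it and the liquid. Your recovery is the liquid's decay-corrected activity over the starting activity. Chromatograms cover only the solution, and regular glass can keep more than 80% at your scale, even of hydrophilic peptide, in all likelihood on a limited number of binding spots.

For low recovery, try a silanized vial and about 15 μg first. Carrier is not automatically harmful, as one technetium PD-L1 peptide targets mouse tumors best at intermediate molar activity. Confirm your own range by biodistribution, and promise only what you recover.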